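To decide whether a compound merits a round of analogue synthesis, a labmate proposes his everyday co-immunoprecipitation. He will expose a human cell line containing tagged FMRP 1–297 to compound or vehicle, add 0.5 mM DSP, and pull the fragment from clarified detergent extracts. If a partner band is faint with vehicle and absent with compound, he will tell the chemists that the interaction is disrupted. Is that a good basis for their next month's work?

An immunoprecipitation reports only on bait that remains dissolved after clarification. In a cultured human line, most of this FMRP fragment fails that requirement after 0.5–1 mM DSP, because it goes into the pellet. Both of his lanes would therefore start from depleted extracts, and the difference between faint and absent would be weak grounds for making analogues.

The essential revision is a fiftyfold drop to 10 µM DSP. That concentration largely keeps the fragment available to the antibody and permits recovery of known partners, though it might capture no more of them than an uncrosslinked preparation.

He should wash the cells, crosslink in PBS at room temperature for 30 minutes, and allow 15 minutes for quenching in 20 mM Tris, pH 7.5. Cold lysis in 1% NP-40 buffer, clarification and capture follow. He should then measure partner relative to bait in each eluate.

I recommend running both arms at 10 µM and commissioning the analogues only if the compound reproducibly lowers that ratio.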